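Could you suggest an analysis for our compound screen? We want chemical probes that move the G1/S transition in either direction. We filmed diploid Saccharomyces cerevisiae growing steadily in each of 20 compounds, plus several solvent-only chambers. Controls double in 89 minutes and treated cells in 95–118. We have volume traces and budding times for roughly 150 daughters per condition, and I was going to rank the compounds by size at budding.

Rank them by how many minutes they add to or remove from G1 at equal birth size. At your growth rates, nutritionally slowed daughters keep roughly their usual schedule and bud smaller. By size, a compound that merely slows growth would seem to disable a G1/S inhibitor, while one that also delays budding might seem inactive.

First, drop cells born in the last 100 minutes of filming, whose long G1 phases would go unseen. For each compound, find where the middle 80% of treated and solvent birth sizes overlap, and make ten bins of equal width. The score is the mean across bins of treated minus solvent median duration. Positive means delay.

Next, run a rank-sum test per bin and pool the P values with Fisher's method, initially at 0.001. Score solvent chambers against each other to set a minimum effect, and repeat hits with 300 daughters. Reduced volume gain with normal timing points to a growth effect alone.

Chemical slowing is only assumed to resemble nutritional slowing. At least verify that your untreated diploid keeps one curve of duration against birth size on carbon sources spanning 89–118 minutes.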